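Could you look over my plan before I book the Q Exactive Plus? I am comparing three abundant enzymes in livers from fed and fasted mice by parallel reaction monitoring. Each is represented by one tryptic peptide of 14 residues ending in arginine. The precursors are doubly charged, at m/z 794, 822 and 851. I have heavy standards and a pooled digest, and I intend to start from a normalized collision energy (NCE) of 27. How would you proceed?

Go ahead from NCE 27. That default becomes a poor starting point with doubly charged, arginine-terminated peptides of about seven to nine residues near m/z 400-460. Those seem to cleave so readily that they usually prefer a direct collision energy of 10-12, at the bottom of the instrument's range. Yours have 14 residues and sit around m/z 800, so that concern does not apply, and tuning may bring little gain.

First, spike the heavy standards into your pool and acquire at NCE 27. Confirm that the light and heavy fragments coelute with matching relative intensities. For each peptide, choose a quantifier free of liver background and a couple of qualifiers.

If you want more signal, try a few NCE values on either side of 27, and extend the series in whichever direction helps. Judge by the quantifier's area, and adopt a change only if it holds up against 27 in triplicate. Then fix the settings, check linearity over your expected concentrations, and run the fed and fasted samples in randomized order.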